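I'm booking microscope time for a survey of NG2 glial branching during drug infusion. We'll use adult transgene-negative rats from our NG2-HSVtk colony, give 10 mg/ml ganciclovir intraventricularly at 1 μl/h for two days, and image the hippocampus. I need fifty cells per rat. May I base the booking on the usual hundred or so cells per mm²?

Sustained exposure to a killer of dividing cells can empty a self-replacing population, probably because each death prompts another cell to divide. In HSVtk carriers, your regimen can eliminate roughly 85% of hippocampal NG2 glia in one day and over 99% in two. Reports are mixed, so someone using carriers should verify that with cell counts.

But the chain has to start with cells that activate the drug, and your rats didn't inherit the enzyme. There is no targeted killing to set off replacement. Book as usual, allowing about half a square millimeter per rat, plus your normal margin for cells cut by the section edge.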